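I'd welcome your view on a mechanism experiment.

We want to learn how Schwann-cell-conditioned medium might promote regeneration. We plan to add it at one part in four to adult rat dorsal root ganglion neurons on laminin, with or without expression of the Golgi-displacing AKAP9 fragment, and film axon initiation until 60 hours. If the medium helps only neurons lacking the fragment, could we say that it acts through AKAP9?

**Reply**

You would be inferring a pathway from a response that disappears under prolonged treatment. Anything that gradually disables cells will abolish their responses, whichever pathway those use. Muscle researchers meet this when a large barium chloride injection kills many of the stem cells it should activate and delays the rest, so that the cells' normal capacity is underestimated.

Your fragment is the potentially injurious treatment, and the medium's benefit is the response. Dying neurons cannot benefit, so you could assign the medium to AKAP9 even if it works by another route.

The fragment does lower viability too much for long recordings, although its exact window is poorly charted. Reserve it for readouts around 24–36 hours. Before plating, nucleofect BFP-marked Cas9 targeting AKAP9, which lowers the protein by 48 hours and blocks initiation through 64. Test knockout and non-targeting cells with and without medium, confirm depletion, and check survival in all four groups. If healthy knockouts still fail to respond, conclude that the medium cannot bypass AKAP9, which falls short of showing that it signals through it.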